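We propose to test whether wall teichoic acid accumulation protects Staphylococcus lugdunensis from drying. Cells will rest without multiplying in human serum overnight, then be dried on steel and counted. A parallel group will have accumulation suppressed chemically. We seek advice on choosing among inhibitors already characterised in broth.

Reviewer's comment: The candidates earned their reputations in artificial culture, which often exaggerates susceptibility. Dish-reared heartworm larvae, for instance, are paralysed much more readily than those from animals, probably because they are frail. If your inhibitor similarly underperforms in serum, equal survival could conceal a protective role for the polymer.

This needs checking in your species. In serum-incubated S. aureus, even 128 µg/ml of the export inhibitor targocil fails to hold D-alanylated polymer at baseline, although first-step inhibitors succeed, for reasons unknown. Please add a serum pilot comparing targocil with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, each alone. Quantify polymer and D-alanine from equal cell numbers. An acceptable treatment should preserve viability and keep both at the broth-grown level.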